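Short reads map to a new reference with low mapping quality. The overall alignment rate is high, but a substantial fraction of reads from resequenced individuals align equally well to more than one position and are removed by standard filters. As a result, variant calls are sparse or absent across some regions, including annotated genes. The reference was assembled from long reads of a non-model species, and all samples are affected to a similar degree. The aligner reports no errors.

The likeliest cause is uncollapsed haplotypes in the reference. When both alleles of a locus are assembled as separate contigs, reads match both and receive mapping quality near zero in every sample.

The quickest test is to run BUSCO and plot depth from the original long reads, without a mapping quality filter. Aligning the assembly to itself with minimap2 then identifies the matching copies.

- Retained haplotypes give roughly half depth, elevated BUSCO duplication and an oversized assembly. Run purge_dups, checking its cutoffs against the histogram. First make sure the FASTA doesn't simply combine primary and alternate contigs, or both haplotypes.
- Real recent duplications give normal depth on each copy. Keep them, since purging would delete real genes. Recovering their variants generally needs longer reads.
- Transposons and other repeats give many matches per read and overlap repeat annotations. Exclude them from the callable regions.

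After purging, confirm that duplication has fallen without much loss of BUSCO completeness. Remap one or two samples and check that mapping quality recovers in the affected genes before rerunning everything. Coordinates may change, so transfer the annotation with Liftoff.

If purging fails, reassemble with a haplotype-aware assembler such as hifiasm, if read accuracy permits, and use one haplotype. With Nanopore reads from one individual, deep enough to assemble at half coverage, you can also try discarding reads assigned to the flagged haplotigs and reassembling with Flye, so fewer loci assemble twice. Repeat until none are flagged. Gains are uncertain, so compare every round with the purged draft on contiguity, duplication and completeness, and keep the best.

Avoid relaxing the mapping quality filter, which admits unreliable genotypes, and treat any remaining ambiguous regions as missing data.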